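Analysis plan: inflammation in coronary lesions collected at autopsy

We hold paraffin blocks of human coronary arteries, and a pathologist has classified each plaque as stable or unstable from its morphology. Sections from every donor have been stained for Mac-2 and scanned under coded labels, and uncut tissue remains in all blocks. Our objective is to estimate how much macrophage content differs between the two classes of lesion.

Mac-2 is the only marker in hand, and the groups differ in stability. It detects galectin-3, which a larger share of macrophages tends to lack in unstable plaques, so it could conceal an excess there.

The primary outcome will therefore be CD68-positive content. We will co-stain three to five sections per plaque for CD68, galectin-3 and nuclei, and count across the whole lesion. For each donor, double-positive cells divided by all CD68-positive cells will be a separate outcome describing phenotype. The existing scans will be reported only as Mac-2-positive area.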